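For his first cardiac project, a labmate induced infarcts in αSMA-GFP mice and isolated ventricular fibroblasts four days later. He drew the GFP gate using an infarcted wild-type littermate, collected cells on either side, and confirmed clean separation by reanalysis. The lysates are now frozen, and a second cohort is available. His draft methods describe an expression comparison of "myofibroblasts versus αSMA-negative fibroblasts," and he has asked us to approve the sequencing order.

Hold the order, because the second group is unlikely to be αSMA-negative. This soon after infarction, the reporter may reveal only about a fifth of the cells containing the protein. The rest join his comparator, and the green minority may be atypical. Neither a wild-type control nor reanalysis can expose myofibroblasts that emit no signal.

Slow reporter onset is the likely cause, though it has not been followed directly. He should measure Acta2 in his negative lysates and co-stain fresh day 4 fibroblasts for αSMA and GFP, adding uninjured and fluorescence-minus-one controls. Reasonable requirements are that over 90% of protein-positive cells show GFP, over 90% of green cells contain protein, and under 10% of dark cells contain it.

If these fail, the second cohort offers two routes. To keep day 4, he can sort fixed, permeabilized fibroblasts by αSMA antibody, using double-negative cells as the comparator. That requires RNase inhibitors, an RNA quality pilot and fixation-compatible preparation. Alternatively, he can validate day 10, when the reporter should catch nearly all positive cells, accepting later biology.

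The frozen samples should be described as reporter-positive versus mixed fibroblasts.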